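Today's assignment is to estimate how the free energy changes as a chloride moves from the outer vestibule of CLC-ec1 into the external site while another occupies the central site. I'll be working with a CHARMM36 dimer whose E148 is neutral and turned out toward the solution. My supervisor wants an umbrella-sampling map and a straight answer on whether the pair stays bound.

That answer hinges on F357's side chain, even though its backbone is what touches chloride. With χ1 locked around −160°, the pair has a minimum. Around −70°, or left loose in short windows, it has none. Any single map would hide that.

I'll make one map per restrained rotamer. Since occupancy changes the rotamer preference, I'll also trace the χ1 free energy at each occupancy, beginning from both angles. Those profiles supply the weights for adding the maps as probabilities, and I'll give my supervisor the answer from the weighted result.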